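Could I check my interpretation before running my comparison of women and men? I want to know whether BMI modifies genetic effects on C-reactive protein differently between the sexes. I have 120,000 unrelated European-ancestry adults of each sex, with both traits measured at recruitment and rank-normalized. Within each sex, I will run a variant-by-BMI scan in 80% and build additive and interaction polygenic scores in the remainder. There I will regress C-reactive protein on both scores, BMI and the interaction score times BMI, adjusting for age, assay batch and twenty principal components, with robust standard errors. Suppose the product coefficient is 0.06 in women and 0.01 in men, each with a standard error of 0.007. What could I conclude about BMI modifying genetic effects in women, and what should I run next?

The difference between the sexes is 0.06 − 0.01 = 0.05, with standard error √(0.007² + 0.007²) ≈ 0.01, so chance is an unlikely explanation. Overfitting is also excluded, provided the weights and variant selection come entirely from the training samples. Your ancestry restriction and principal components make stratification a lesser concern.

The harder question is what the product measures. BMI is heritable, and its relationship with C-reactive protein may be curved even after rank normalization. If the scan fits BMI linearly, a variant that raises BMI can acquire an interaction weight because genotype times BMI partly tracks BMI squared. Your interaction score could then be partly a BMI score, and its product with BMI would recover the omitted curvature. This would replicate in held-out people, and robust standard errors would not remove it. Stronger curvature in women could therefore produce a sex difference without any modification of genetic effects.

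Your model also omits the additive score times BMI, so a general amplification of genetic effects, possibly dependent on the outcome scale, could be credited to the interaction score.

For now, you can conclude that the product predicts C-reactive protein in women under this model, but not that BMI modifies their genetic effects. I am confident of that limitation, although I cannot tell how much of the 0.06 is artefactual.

Before choosing a rerun, ask what you would see if the roles were reversed. Nothing in a single recruitment visit excludes inflammation altering genetic effects on BMI. In that case measured BMI includes a genetic value multiplied by C-reactive protein, and your interaction score learns that genetic value. Their product then includes its square multiplied by the outcome itself. You could get a positive, replicable coefficient that neither robust errors nor curvature adjustment would remove, and it could differ by sex.

Your next analysis should therefore take measured BMI out of the tested product. Train an additive polygenic score for BMI in each sex's discovery sample and multiply the interaction score by that, keeping measured BMI and all scores as main effects. Run the mirror analysis too, with new scans, BMI as outcome and a C-reactive protein score in the product. Fit the exposure's main effect as a spline, and correct for the four tests.

If only the BMI-as-modifier test is significant in women, and its mirror has reasonable power, your interpretation gains support. Two signals could mean mutual modification. None would leave the matter unresolved, because the substitution costs power.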